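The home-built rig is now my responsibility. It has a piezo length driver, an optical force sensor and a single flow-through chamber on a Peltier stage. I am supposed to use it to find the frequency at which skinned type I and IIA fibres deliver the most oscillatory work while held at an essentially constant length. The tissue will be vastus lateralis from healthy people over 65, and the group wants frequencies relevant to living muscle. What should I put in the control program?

The usual program would hold the chamber cool to spare the fast fibres, but cross-bridge rates depend strongly on temperature, so I would get the wrong frequencies for living muscle. IIA fibres can deteriorate under other warm protocols. With fixed ends, an initial cool contraction and tiny oscillations, however, both of my fibre types tolerate around three minutes of maximal isometric activation at 37°C, and about 95% are usable. This hardware can deliver all of that.

Before starting the program, I will apply glutaraldehyde at two spots 1–2 mm apart, attach the clips there and set sarcomeres to 2.65 µm. The activating reservoir needs 20 mM BES, 15 mM creatine phosphate, creatine kinase, 5 mM each of ATP, EGTA and phosphate, and 1 mM each of free magnesium and dithiothreitol. Its pCa must be 4.5, its pH 7.0 and its ionic strength 175 mEq.

The first block runs at 15°C. It delivers pre-activating solution (0.5 mM EGTA, pCa 8) for 30 seconds, then activating solution, then relaxing solution, and pauses while I restore the length.

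The second block ramps to 37°C in 1–2 minutes, re-zeroes the sensor, and repeats pre-activation and activation. After logging the plateau, it drives the piezo at 0.05% of fibre length across 3–200 Hz, in sweeps of about 40 seconds, logging tension on either side of each. I will reject any fibre with a poor curve fit or a fall of more than 10% from its starting tension in that solution. Typing by SDS-PAGE comes afterwards.

I am tempted to enlarge the oscillation for a cleaner signal, but small movements and secure ends may be what limits damage. Keeping every step retains whichever one helps. I will program both blocks, lock the amplitude at 0.05% and cap the 37°C contraction at four sweeps.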